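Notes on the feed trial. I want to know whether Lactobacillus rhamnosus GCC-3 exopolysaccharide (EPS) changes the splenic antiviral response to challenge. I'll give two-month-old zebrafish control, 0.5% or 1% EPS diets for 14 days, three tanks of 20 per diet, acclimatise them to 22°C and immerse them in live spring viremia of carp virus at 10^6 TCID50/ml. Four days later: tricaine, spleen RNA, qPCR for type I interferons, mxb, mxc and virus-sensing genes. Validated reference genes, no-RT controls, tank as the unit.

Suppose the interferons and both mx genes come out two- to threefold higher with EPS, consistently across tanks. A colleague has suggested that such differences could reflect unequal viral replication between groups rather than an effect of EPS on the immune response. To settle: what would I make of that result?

Your colleague's mechanism is real: viral RNA drives interferon, interferon drives mx, and a modest difference in splenic virus could move these transcripts two- to threefold. What matters is where that difference would come from. Your groups share a virus stock, immersion dose, temperature and sampling day. A tank that happened to get a heavier infection could mislead you, but that is unlikely to recur across the EPS tanks and spare the controls. If replication differs consistently with diet, it is itself an effect of the diet, and one route by which EPS changes the response.

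Direction matters too. If EPS simply blocked infection, you would generally expect less stimulus and lower interferon. For viral load alone to explain higher expression, EPS would have to increase splenic virus at day four, by making fish more susceptible or shifting the peak. That is possible, but I think it less likely than a bacterial polysaccharide enhancing innate responsiveness. Your validated reference genes won't cancel a difference in load, so the measurement gives you the overall response, without telling you the response per unit of virus.

The other possible mismatch is survival, since you can only sample living fish. To create this pattern, controls would have to lose a substantial share of their strongest responders before day four. That seems unlikely so early, and your mortality records will show it.

I would conclude that dietary EPS raises splenic type I interferon and mx expression four days after challenge, which answers the question you set. Unequal replication would bear on how that happens without undoing the finding. If you want to go on to claim priming or protection, run a viral N gene qPCR on the same RNA: equal or lower viral RNA alongside higher interferon would support enhanced responsiveness, whereas higher viral RNA would suggest a response to heavier infection.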